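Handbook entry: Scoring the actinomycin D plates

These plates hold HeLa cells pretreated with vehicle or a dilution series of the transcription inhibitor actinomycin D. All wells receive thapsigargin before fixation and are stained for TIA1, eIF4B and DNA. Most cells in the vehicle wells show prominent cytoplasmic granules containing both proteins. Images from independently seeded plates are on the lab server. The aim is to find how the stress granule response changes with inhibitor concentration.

Thapsigargin is present throughout the plate, so the vehicle wells already show what normal assembly looks like. Drug-versus-vehicle scoring misleads when transcription, splicing or export is perturbed in otherwise unstressed cells. Suppression is then hidden by a baseline near zero, and unrelated TIA1 puncta can pass for induction. Here the baseline is high, and the granules come from an established stressor and contain eIF4B. Score the plates by the ordinary procedure.

1. Code the image names. Blinding keeps knowledge of the dose from influencing borderline calls.
2. Discard blurred fields and exclude dead, mitotic and edge-cropped cells by fixed rules. These cannot be scored reliably. Record cell numbers so that toxic doses are apparent.
3. Outline cells and mask their nuclei with the DNA channel. TIA1 is abundant in the nucleus, and that signal would otherwise inflate the count.
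4. Set size and intensity thresholds for double-positive granules on each plate's reference images, then apply them to the whole plate. Adjusting them well by well can create or erase a trend.
5. Calculate 100 × positive cells ÷ scored cells for each well. Using a percentage allows for differences in cell number.
6. Measure granule area too. A treatment may make granules smaller while most cells still count as positive.
7. Decode the files and compare each concentration with vehicle from the same plate. Treat independent plates as replicates and nest areas within them, because granules from one culture are not independent observations.
8. Plot both measures against concentration. Report a decline as suppression of thapsigargin-induced stress granules, stating the cell line and pretreatment time, since the effective dose depends on both.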